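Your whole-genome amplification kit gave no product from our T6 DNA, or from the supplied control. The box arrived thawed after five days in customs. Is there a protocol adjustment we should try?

No adjustment is likely to rescue this kit, and it needs replacing. Failure of the supplied control after five days in customs points strongly to inactive polymerase. The phi29 enzyme used in most isothermal kits is heat sensitive, and extra enzyme or time could give biased amplification even if some product appeared. Please send us the order and lot numbers, tracking record, control result and any photos of the box with your replacement request, and save your remaining T6 DNA.

The other possibility is a problem shared by both reactions. If your protocol uses alkaline denaturation, that buffer loses strength on exposure to air, so prepare it fresh and check the neutralization volume. Also check that the block holds the specified temperature, usually 30 °C for standard phi29, with the lid no hotter than 70 °C, and that any heat-denatured template has cooled before the enzyme goes in.

If any of those was off, repeat only the control, using about 10 ng alongside a water blank for the full incubation. A working reaction gives micrograms of DNA by a dsDNA dye assay and a high molecular weight smear on a gel. Avoid NanoDrop here, since unused primers and nucleotides absorb strongly. If you can borrow fresh polymerase and its buffer, a parallel reaction that works would confirm shipping damage.

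For the new shipment, ask for extra dry ice and dispatch early in the week, and have the customs paperwork ready beforehand. Run the control, T6 alone and T6 mixed with control. If only the control alone works, your prep contains an inhibitor and needs a cleanup. If only T6 alone is weak, suspect its glucosylated hydroxymethylcytosine. Phi29 amplifies the similarly modified DNA of T4 poorly, so T6 may struggle even with a good kit.

If you can't wait, locally sourced phi29 polymerase, dNTPs and exonuclease-resistant random hexamers will do the same job as the kit. Extracting a larger lysate is the safer option if you simply need more DNA, although native T6 DNA resists many restriction enzymes, whereas amplified copies are unmodified. For sequencing, a low-input single-stranded ligation library should let you skip whole-genome amplification.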